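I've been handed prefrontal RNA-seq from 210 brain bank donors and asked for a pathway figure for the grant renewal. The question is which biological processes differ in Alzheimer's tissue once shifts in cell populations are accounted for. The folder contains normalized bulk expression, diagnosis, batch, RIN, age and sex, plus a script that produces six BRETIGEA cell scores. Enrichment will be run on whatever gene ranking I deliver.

First I need to decide which scores deserve to be covariates, because every pathway result inherits that decision. The script will print six columns whether or not the genes behind them share any signal.

I'll take 100 top markers per type, correlate every pair across donors, and record the median. I expect roughly 0.4–0.8 for five types and only about 0.1 for oligodendrocyte progenitors (OPCs). Checking markers against their own score would be circular, so I won't rely on that.

Then I'll rebuild the scores 100 times, sampling 50 of each type's top 500 markers, or 25 of 250 for OPCs, and correlate the versions. The draws must be random, since nested lists agree partly through shared genes. Weak marker correlations together with shifting scores will rule a type out.

My working model is therefore `~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`, fitted to expression with no earlier covariate correction. Its diagnosis statistics will feed the enrichment. I don't know how much an OPC term would alter the pathways, but one extra fit would show me.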